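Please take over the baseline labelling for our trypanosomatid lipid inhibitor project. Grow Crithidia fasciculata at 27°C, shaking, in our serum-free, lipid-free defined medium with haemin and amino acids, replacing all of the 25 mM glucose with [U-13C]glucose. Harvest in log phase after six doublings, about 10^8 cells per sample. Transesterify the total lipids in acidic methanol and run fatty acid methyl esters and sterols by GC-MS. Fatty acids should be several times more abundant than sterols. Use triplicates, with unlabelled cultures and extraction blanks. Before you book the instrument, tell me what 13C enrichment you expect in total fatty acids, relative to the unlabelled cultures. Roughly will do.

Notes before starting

I need to work out how much of the acetyl-CoA feeding fatty acid synthesis will come from glucose. Crithidia consumes sugar readily, and 25 mM should last through a log-phase harvest. Trypanosomatids build their chains largely with elongases, but these still add two-carbon units from malonyl-CoA, so the unusual machinery does not itself change the labelling.

Could ready-made lipid dilute it? With serum I would worry about scavenging, but this medium offers no fatty acids. Six doublings leave the inoculum at one sixty-fourth of the biomass, under 2%. Methanol adds one unlabelled carbon to each ester, about 5% of a C18 product, which I can correct arithmetically. None of that moves a rough forecast much.

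Leucine is more interesting, because some trypanosomatids route its skeleton into sterols through HMG-CoA without first breaking it down to acetyl-CoA. My sterols could therefore be less labelled than my fatty acids. But GC separates the two classes, and the question concerns only the methyl esters. Leucine would have to be cleaved and supply a large share of the acetyl pool to matter there, which seems unlikely with abundant glucose.

Threonine is the competitor I cannot quite dismiss. It can yield acetyl-CoA directly and is an important lipid precursor in insect-stage Trypanosoma brucei. I should not assume that preference carries over to Crithidia, and I have not been given its concentration, but amino acids in a defined medium are usually supplied well below this much glucose and must also support protein synthesis. That justifies shading my estimate down and widening it, while still expecting glucose to dominate.

I will tell them to expect roughly 75 atom percent 13C in total fatty acids, against 1.1% in the unlabelled cultures, so about seventyfold higher. Anything from 50 to 90% would be unsurprising. I am confident of heavy labelling and only moderately sure of the figure. I will book the run as planned, integrating each ester's whole isotopologue envelope.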